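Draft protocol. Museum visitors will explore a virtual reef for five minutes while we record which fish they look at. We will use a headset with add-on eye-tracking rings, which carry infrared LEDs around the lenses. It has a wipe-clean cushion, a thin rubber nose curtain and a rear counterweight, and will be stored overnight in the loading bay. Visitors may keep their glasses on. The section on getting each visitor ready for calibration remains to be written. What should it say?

Comments. The design puts a loose, flexible piece near the emitters, in a space that eyewear must share. Such pieces get dragged along by whatever brushes past, and can disable a sensor without bothering the user.

In the Vive Pro Eye, glasses can carry the light-blocking flaps onto the illuminators, sometimes with no effect on the view. This probably contributes to failed calibrations, and wearers generally pass when the flaps are folded down and the headset is warm. Whether your curtain can reach the rings needs checking. If it can, staff may turn away trackable visitors. Cold storage adds a risk of fog. I suggest these steps.

1. Before launch, try several frame shapes and see whether the curtain covers any LEDs. If it does, compare calibration with it folded away, which should help if it is responsible.
2. Warm the headset before opening, and check that its lenses and the visitor's glasses stay clear.
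3. If the curtain can reach the LEDs, fold it down at every fitting and confirm that the frames leave it there.
4. After a failed calibration, remove, inspect and refit before giving up.
5. Validate with known targets, and size the regions around the fish to allow for poorer accuracy and precision with glasses.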